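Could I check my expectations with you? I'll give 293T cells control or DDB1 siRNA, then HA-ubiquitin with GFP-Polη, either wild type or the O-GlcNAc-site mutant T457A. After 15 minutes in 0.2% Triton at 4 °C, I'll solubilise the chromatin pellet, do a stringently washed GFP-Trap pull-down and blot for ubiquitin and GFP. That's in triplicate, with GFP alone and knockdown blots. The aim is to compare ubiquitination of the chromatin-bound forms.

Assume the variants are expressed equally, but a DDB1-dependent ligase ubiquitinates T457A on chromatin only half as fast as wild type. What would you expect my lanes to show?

The ubiquitin on chromatin reflects both attachment and removal, so unequal extraction by p97 could distort the comparison. At steady state, the ratio of modified to unmodified Polη is roughly the ubiquitination rate constant divided by the rate constant for losing conjugates. Erasing the twofold difference would require mutant conjugates to be cleared half as fast. Since p97 adaptors mainly recognise the ubiquitin chain, and nothing given suggests a separate extraction defect, removal should largely cancel. Shorter chains on the mutant might soften the contrast, but are unlikely to abolish it.

Equal expression also need not mean equal amounts on chromatin. Slower ubiquitination may let T457A accumulate there, making the raw smears look more alike. The GFP signal from the same pull-down corrects for this, whereas total lysate would not.

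Ubiquitination by other ligases adds to both variants and does not cancel in a ratio. A background equal to the wild-type DDB1-dependent signal would move the ratio from 0.5 to 0.75. The knockdown lanes provide an estimate of that contribution.

With control siRNA, wild type should therefore show the strongest smear above GFP-Polη, and T457A a weaker one, with roughly half the DDB1-dependent signal per unit of recovered GFP. The mutant's unmodified band may be stronger. DDB1 knockdown should reduce both smears towards a similar residual level, with the larger drop in wild type, while any DDB1-independent monoubiquitinated band persists. GFP alone should be essentially blank.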